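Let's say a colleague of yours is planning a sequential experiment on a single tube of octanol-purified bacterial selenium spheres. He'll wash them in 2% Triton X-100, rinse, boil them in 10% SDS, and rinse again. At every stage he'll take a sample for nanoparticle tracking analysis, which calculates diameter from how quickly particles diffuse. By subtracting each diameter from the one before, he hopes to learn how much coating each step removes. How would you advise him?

Think about what the instrument follows. A cluster diffuses as one large object, so his subtraction mixes coating loss with clumping. And the mild step is no exception. Triton removes less cap than boiling SDS, yet it can aggregate these particles more. What about SDS? That differs from lab to lab, and we don't know why. Even for one strain, diameter may barely move, or it may rise in stages as the cap comes off. He could calculate a negative thickness.

Tell him to find out what his own particles do, using parallel tubes so that clumps from one detergent aren't carried into the next. He needs an untreated tube, plus water, Triton and SDS tubes that are rinsed alike. The water tube shows what handling alone does.

Then he asks two questions. Have the particles aggregated? For that he measures diameter, size spread and zeta potential in water, and inspects several fields by electron microscopy. What coating remains? For that he pellets them and assays protein, carbohydrate and lipid per milligram of dry particles. He should take coating loss from those assays, and use the tracking data to judge dispersion.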